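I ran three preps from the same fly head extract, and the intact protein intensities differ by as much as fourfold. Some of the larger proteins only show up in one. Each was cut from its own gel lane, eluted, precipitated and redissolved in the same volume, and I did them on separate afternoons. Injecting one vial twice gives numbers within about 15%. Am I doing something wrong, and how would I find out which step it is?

Probably nothing is badly wrong, but the 15% injection repeatability puts the variation in the prep. I'd suspect gel cutting and elution first, since large proteins elute poorly, followed by pellet loss or incomplete redissolving, then residual SDS.

1. Rerun all three vials together to exclude instrument drift between days.
2. Prepare three lanes side by side, cutting against prestained markers and matching elution times. Stain the leftover gel for retained protein.
3. Pool those eluates, split into three, and precipitate together. Scatter here implicates precipitation or redissolving, while agreement points upstream.
4. Compare aliquots from before and after precipitation on a gel. Equal recovery with unequal MS signal suggests SDS, so add another wash.

Spiking myoglobin into future eluates will track downstream losses. Use fresh extract aliquots too, in case the larger proteins are degrading.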